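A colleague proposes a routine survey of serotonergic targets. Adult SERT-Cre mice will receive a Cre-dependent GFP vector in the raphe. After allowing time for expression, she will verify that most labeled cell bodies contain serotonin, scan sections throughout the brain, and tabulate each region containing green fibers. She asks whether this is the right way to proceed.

Add a co-stain for GFP and either SERT or serotonin in every proposed target. Require the marker to follow individual fibers through successive confocal planes, at depths where neighboring serotonin axons stain.

The cell-body check can't substitute for this. These vectors can express without Cre, and even largely specific injections yield some axons without serotonergic staining, probably in part through that leak. Counting everything green can therefore overstate the projection. Tabulate GFP-only fibers separately as unconfirmed, and restrict the serotonergic table to fields with confirmed axons.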